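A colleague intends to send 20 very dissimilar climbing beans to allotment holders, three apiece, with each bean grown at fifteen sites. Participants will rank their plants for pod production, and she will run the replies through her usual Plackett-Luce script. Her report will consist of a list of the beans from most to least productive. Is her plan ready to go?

It is. Limited replication of rankings becomes a concern when fitted means are used to estimate the genetic standard deviation, which tends to come out too small once it is about double the residual one or more. Her report contains only an order, and large differences between beans make that easier to get right. Plackett-Luce and Thurstonian models order varieties similarly, so her script will do. She should make sure the packets link all the beans through shared comparisons, fit the model, and sort by estimated worth as planned.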